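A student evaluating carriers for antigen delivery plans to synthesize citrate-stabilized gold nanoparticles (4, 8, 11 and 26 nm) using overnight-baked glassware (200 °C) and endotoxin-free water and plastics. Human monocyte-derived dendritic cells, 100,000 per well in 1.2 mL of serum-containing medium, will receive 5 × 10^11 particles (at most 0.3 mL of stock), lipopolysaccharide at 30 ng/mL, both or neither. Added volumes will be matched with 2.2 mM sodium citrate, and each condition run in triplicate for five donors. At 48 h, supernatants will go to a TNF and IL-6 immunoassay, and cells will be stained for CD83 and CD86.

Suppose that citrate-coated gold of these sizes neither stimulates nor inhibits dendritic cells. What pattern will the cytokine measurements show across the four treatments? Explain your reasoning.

If the gold is inert, I expect the cytokines to follow the lipopolysaccharide, unless something else arrives with the particles or disturbs the measurement.

My first thought is endotoxin, because these cells can respond to tens or hundreds of picograms per millilitre. With stock making up at most a quarter of the well, it would need roughly 0.1 to 1 ng/mL to raise the baseline appreciably. Ordinary water and glassware could supply that, but overnight baking at 200 °C and endotoxin-free water and plastics remove the main sources. Small amounts of clean gold salt and citrate are unlikely to make up the difference.

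Could the vehicle matter? It contributes at most about 0.55 mM citrate and dilutes the medium by a quarter. That might shift absolute secretion somewhat, but matched volumes put the same burden on every group.

I also wonder whether gold could adsorb cytokines or lipopolysaccharide and mimic inhibition. Even the 26 nm particles offer only about 10 cm² per well, enough for roughly a few micrograms of protein. Milligrams of serum protein will compete for that surface, so substantial depletion is unlikely.

I therefore expect two low groups and two high groups. Untreated and particle-only wells will have similarly low or undetectable TNF and IL-6. Lipopolysaccharide will raise both strongly, probably into the nanogram per millilitre range, and particles plus lipopolysaccharide will give about the same values. Donors will differ in magnitude, but the pattern should hold at all four sizes.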